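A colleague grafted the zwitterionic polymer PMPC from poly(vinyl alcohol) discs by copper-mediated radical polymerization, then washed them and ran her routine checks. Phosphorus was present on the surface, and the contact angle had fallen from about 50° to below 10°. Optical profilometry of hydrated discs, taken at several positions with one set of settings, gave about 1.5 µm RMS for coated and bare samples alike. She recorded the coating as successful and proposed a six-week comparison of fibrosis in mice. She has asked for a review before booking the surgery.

The detail that matters is that the coated discs are no rougher than the bare ones. A steep fall in contact angle on this kind of gel can accompany a brush that has grown micrometres thick and raised the roughness severalfold. Such a surface can attract far more fibrosis than an uncoated one, and the remedy is to remake it with enough free initiator to hold the chains near ten units. Here the roughness was measured in the hydrated state, at several positions and with matching settings, and it has not risen. Phosphorus independently confirms the graft. Her reading is sound, and she should proceed with this batch as follows.

1. Finish the ordinary preparation for implantation. Wash thoroughly, measure residual copper, and check sterility and endotoxin, since contaminants can cause inflammation on their own.
2. Take bare controls from the same gel preparation. Match their dimensions to the coated discs and give them the same washing and sterilization.
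3. Set the group size and outcomes beforehand under the approved animal protocol, and assign the mice at random.
4. Implant both groups at the same site by the same procedure, and leave them for the planned six weeks.
5. At retrieval, record whether each disc is intact and whether it is encapsulated. Have someone unaware of the groups measure capsule thickness and collagen per area on stained sections.
6. Compare all three outcomes with the bare controls, treating the animal as the experimental unit and reporting the uncertainty.

Her record can already describe a grafted, hydrophilic and smooth surface. Any claim that it reduces fibrosis must await the tissue results, as it would for any coating, because neither wetting nor protein adsorption reliably predicts them. The experiment she has proposed is the right way to find out, and she can book it.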